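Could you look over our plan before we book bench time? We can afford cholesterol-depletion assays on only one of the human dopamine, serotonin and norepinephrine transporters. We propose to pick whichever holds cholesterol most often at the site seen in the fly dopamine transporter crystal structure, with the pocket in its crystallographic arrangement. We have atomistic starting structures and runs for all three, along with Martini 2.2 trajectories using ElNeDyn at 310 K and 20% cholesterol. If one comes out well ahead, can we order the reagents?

Wait to order. In this simulation setup, monoamine transporters let a core-facing tyrosine swing into the membrane, and cholesterol binding at your site changes considerably. Your ranking could partly reflect that side chain's behavior.

1. Locate Y274 in the dopamine transporter and align the other two proteins to find its equivalents.

2. Rerun all three with that residue held inward throughout equilibration and production. First try V = ½k(x − x₀)², where x is the distance from its outermost bead to a core backbone bead it faces. Take x₀ from the atomistic structure mapped to beads.

3. Start at k ≈ RT/σ², with σ the atomistic standard deviation of x. A σ of 0.05 nm gives about 1000 kJ/mol/nm². Follow the same procedure for every protein, tuning only for orientation.

4. Plot x to confirm that each ring stays inward, then tabulate the fraction of time each site is filled, with and without the restraint.

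These fractions have uncertain accuracy, so use them to set priorities. Choose from the restrained ranking, which represents the pocket you specified, and report both sets.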